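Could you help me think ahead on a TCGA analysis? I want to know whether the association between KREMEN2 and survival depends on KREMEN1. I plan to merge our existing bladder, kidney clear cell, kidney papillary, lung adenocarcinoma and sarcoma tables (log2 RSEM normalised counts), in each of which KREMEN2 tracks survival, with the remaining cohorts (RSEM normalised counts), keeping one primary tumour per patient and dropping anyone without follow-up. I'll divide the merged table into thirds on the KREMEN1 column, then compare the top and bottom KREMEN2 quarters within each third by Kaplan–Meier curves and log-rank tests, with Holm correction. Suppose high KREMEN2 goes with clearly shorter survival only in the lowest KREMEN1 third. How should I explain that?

I would treat that as a probable artefact of the merge, because five cohorts are on a log2 scale and the rest are not. It would not show that KREMEN2's association with survival depends on KREMEN1.

A count of 1,000 becomes about 10 after log transformation. Your five logged cohorts will have KREMEN1 values below roughly 15, while most other tumours will have values in the hundreds or thousands. Essentially all patients from those five cohorts will therefore land in the lowest third, whatever their true expression. At roughly 2,000 of about 10,000 patients, they will make up more than half of it.

Those are the very cohorts in which you already know KREMEN2 tracks survival, so the signal can concentrate there without any interaction. The KREMEN2 quarters within that third will also mix the two scales, partly sorting patients by cancer type, and cancer types differ greatly in survival. Holm correction addresses neither problem.

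Put every cohort on the same scale, such as log2(count + 1), checking the offset used in your existing tables. Then standardise both genes within each cancer type and fit a Cox model stratified by type, including KREMEN1, KREMEN2 and their interaction. That term tests your question directly, which significance in one third but not another does not. Tabulating cancer type against your current thirds will quickly expose the sorting.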